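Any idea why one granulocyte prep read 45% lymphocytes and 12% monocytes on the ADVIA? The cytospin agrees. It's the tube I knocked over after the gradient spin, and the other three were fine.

Almost certainly the knock mixed the mononuclear band back into the layers below, so those cells were collected with your granulocytes. The cytospin rules out an analyser error, the other three tubes clear your reagents, and roughly four lymphocytes per monocyte is just what you'd expect from PBMC carryover.

At about 43% granulocytes at best, it isn't usable as it stands. If the cells are still fresh, you can rescue it:

1. Resuspend them in a few mL of room temperature PBS without calcium or magnesium, and layer over fresh 1.077 g/mL density medium.
2. Spin at 400 g for 30 minutes at about 20°C with the brake off.
3. Remove the interface completely, then the remaining medium, and transfer the pellet to a clean tube with a fresh pipette, so you don't pick up cells from the wall.
4. Wash once and recheck the differential and viability, aiming for about 95% granulocytes.

Expect to lose some cells. Extra handling can also prime neutrophils, so for functional or expression work I'd drop this prep and repeat from fresh blood. If it's already frozen or lysed, exclude it and record the reason.

If a tube goes over again and stays sealed, dilute the contents well in PBS, pellet the cells and put them on a fresh gradient before harvesting.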